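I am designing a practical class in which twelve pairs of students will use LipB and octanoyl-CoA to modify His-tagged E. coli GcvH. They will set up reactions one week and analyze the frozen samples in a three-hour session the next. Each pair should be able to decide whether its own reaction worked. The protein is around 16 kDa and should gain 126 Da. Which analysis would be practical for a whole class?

Most people would reach first for mass spectrometry or a native gel, reasoning that SDS-PAGE cannot detect so little added mass. Instrument time is awkward for a class, however, and although a 12% native gel shows this product, 12% SDS-PAGE separates the two forms more distinctly. Octanoylation makes this tagged GcvH run visibly faster.

In the first session, have each pair incubate 5 µM LipB, 25 µM GcvH and 75 µM octanoyl-CoA for two hours at 30 °C in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl. They should also make a tube without LipB. Add SDS loading buffer to 1× and keep everything at −20 °C.

In the second session, give each pair three lanes of a 12% SDS gel, for apo-GcvH, their control and their reaction, and use a rapid stain. Explain the direction beforehand, because students will hunt for a heavier band above the substrate. Have them mark the reaction as successful when they find a GcvH band below the apo position that is missing from their control.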